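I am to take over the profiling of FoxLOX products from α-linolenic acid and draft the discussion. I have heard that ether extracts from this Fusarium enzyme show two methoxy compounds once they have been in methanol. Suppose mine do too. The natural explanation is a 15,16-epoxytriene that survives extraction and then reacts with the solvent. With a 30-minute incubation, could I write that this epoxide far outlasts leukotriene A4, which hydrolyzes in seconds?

No, I can't. What I can say flatly is that these extracts contain a 1:1 pair of 9-methoxy-16-hydroxy trienes after methanol handling. Opening of a surviving epoxide at C-9 is the likely route, but it remains unproven.

Even granting the epoxide, my 30 minutes would not measure its lifetime. Enzyme is present right up to extraction, so the molecules reaching the ether could have been made in the final moments.

The solvent's role is something I can test. Before storing anything, I'll split a fresh extract and put one share straight through LC/MS, using a methanol-free preparation and mobile phase. Two other shares will sit at one temperature, in methanol and in dry acetonitrile. I'll check them after minutes and after several days for the free acids at m/z 323 in negative mode.

If only the methanol share develops the pair, I'll stop storing in methanol and try prompt analysis first. If it does so within minutes, methanol leaves my workup as well. My draft will call the pair probable solvent artifacts, offer the epoxide as a proposal, and make no lifetime claim.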